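A cytometrist would naturally assume that formaldehyde spoils a viability stain, letting the live dye out and the dead dye in. But stain growing tuberculosis bacteria with calcein violet and Sytox green, then fix them, and nearly all still register as alive. The record outlasts the organism.

A sequencing specialist might just as naturally reject alkaline extraction, which pulls apart the paired DNA strands that library preparation requires. Yet some alkaline extracts, precipitated and cleaned, sequence about as well as conventional ones. We know the mechanism in neither case, but in both a plausible objection would cost us a working method.

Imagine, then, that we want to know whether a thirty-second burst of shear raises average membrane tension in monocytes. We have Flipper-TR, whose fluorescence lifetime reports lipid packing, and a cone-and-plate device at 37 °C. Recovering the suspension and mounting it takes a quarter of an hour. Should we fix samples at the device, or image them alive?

Once again, one option looks forbidden because a processing step ought to wipe out the evidence. Our probe, like the viability dyes, reports on a living state, and our worry about mobile lipids resembles the worry about separated strands. There is one difference, though. Living cells actively relax, so timing matters. Wait fifteen minutes and we may announce that shear has no effect.

Flipper-TR differences can survive paraformaldehyde when cells are stained alive and fixed while still stretched. That rests on one cancer line, so choose fixation but pilot it. Stain monocytes with 1 µM probe for 40 minutes at 37 °C, put them in full- or half-strength PBS, and fix during swelling with 4% paraformaldehyde for 15 minutes. If the swollen cells read higher, apply exactly that fixation to unsheared cells, freshly sheared cells and cells rested for ten minutes, and compare their relative lifetimes.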